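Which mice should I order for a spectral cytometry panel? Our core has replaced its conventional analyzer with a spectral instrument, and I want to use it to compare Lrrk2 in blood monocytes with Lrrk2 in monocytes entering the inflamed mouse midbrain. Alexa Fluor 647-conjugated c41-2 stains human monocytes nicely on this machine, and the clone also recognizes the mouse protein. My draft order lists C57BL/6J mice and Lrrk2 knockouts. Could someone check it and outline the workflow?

Best answer: Change the order so that your measurement group is JAX 012466, a BAC transgenic line overexpressing unmutated mouse Lrrk2 from its own promoter. Keep knockouts for every run, and add a few nontransgenic littermates.

In culture, mouse macrophages hold about a fifth as much of the protein as human macrophages. Even a good cross-reactive antibody can therefore leave wild types overlapping knockouts. Spectral unmixing can help with autofluorescence, but nonspecific antibody binding remains, and another clone would face the same scarce target. Transgenic macrophages reach roughly human levels.

Then work in this order.

1. Begin with spleen. Apply viability dye and surface antibodies, fix, permeabilize and titrate c41-2. Pick the concentration that best separates transgenic from knockout live CD45-positive, CD11b-positive cells.

2. Examine the littermates. If only transgenics separate from knockouts, native protein is below your detection limit. If neither does, troubleshoot the stain.

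3. Recruit monocytes, since healthy perfused brain has very few. One option is bilateral midbrain injection of 10 µg α-synuclein fibrils, with saline controls and collection at 72 hours.

4. Collect blood, perfuse, and digest the midbrain in 1 mg/mL collagenase IV and 20 µg/mL DNase I for 35 minutes at 37°C.

5. Stain as optimized. Exclude Ly6G-positive neutrophils and divide CD11b-positive cells into CD45-low microglia and CD45-high infiltrates. Retain both Ly6C subsets, because the negative one can carry the most Lrrk2.

6. For each population and tissue, subtract the parallel knockout median fluorescence from the transgenic median. Expect signal in both monocyte-enriched subsets and little or none in microglia or T cells. Compare each brain with that animal's blood.

The evidence for this approach is limited, so let your spleen pilot show what your instrument resolves. Report the results as overexpression, which may alter cell behavior. If you need native levels, immunoblot sorted cells.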